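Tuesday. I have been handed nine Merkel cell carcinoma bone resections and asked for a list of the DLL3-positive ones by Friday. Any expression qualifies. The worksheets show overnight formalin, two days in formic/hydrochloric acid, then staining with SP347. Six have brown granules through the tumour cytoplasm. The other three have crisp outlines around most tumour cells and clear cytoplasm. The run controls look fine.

I must hold the three membranous-only cases as "indeterminate, possible decalcification artefact" and list just the six granular ones. My instinct says that acid only removes antigen, but exposure this long can also make negative cells stain along their membranes. The evidence is only from cell lines, yet it justifies withholding a positive call. I cannot call them negative either, because real signal may have been lost. Routine controls never met the acid, and recuts would carry the same damage, so I will request undecalcified tumour, ideally from those same lesions.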